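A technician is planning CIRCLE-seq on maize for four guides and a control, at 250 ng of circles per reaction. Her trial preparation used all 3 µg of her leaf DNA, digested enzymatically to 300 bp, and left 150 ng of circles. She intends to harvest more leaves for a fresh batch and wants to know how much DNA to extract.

Circles come from fragments that gain two adapters, close, and survive cleanup. If each end ligates independently with probability p, and a fraction s survives everything else, input M yields C = Mp²s. Recovery is therefore r = C/M = p²s, and n reactions require 250n/r nanograms.

Sonication may lower p, which would explain why poor yields from sonicated DNA can improve with enzymatic fragmentation. Her DNA was already cut enzymatically, and r = 150/3,000 = 5% is healthy. Ordinary scaling applies, so she should harvest enough leaves for 1,250/0.05 ng, or 25 µg, plus a margin.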